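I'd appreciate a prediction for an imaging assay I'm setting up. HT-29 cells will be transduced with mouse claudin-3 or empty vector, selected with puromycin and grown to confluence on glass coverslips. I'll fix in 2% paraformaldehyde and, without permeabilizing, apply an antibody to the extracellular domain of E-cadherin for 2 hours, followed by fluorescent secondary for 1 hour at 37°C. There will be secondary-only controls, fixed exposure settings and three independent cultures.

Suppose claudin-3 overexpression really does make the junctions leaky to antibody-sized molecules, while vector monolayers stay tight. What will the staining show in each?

E-cadherin sits on the lateral membranes below the tight junctions, so without permeabilization, antibody from above reaches it only where the seal leaks. Could claudin-3 instead change the staining by moving E-cadherin? It would have to send a substantial amount to the apical surface or strip it from cell contacts. Neither is likely in a confluent sheet, where E-cadherin has its own basolateral sorting and anchoring. Shifts along the lateral membrane would leave it behind the same barrier.

Expect bright, honeycomb-like staining of cell borders in the claudin-3 monolayers. Vector monolayers should stay close to the secondary-only background, apart from staining at edges or occasional gaps.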